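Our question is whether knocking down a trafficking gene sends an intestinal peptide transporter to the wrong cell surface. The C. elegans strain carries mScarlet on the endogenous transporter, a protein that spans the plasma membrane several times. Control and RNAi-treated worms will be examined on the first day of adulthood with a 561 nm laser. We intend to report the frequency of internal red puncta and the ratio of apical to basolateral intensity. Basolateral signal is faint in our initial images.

**Rationale.** In living adults, intestinal granules emit enough red light to pass for mislocalized transporter and to swamp a faint membrane. Heat fixation nearly removes this light. Contrary to what one might expect, mScarlet can survive the treatment, and membrane-spanning reporters generally stay bright and in place.

**Preparation.** As a starting protocol, wash each group in S medium, omitting levamisole to avoid fixation artifacts. Draw the liquid down to a minimum in a 1.7 ml polypropylene tube and add about 1 ml of water from a 95°C heat block. Test durations between a few seconds and one minute, and adopt the briefest that extinguishes the granules. Cool at once, allow the animals to sink, and resuspend them in S medium. Lay them on a grooved 10% agar pad smaller than the coverslip and seal with beeswax. Refrigerate extras at 4°C with sodium azide, where signal changes little over six months.

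**Controls.** For both RNAi conditions, image four groups in one session: tagged fixed, tagged live, untagged fixed and untagged live. Immobilize the live groups in 3 mM levamisole, and hold acquisition and display settings constant.

**Acceptance.** Mean gut intensity in the untagged groups must give a value of (fixed − background)/(live − background) well under one. The tagged groups must agree in both intensity and distribution wherever granules are absent, since a bright reporter may still have moved. Support for the method comes from small sets of images, so these checks decide whether we use it. If they fail, we will measure granule-free stretches of live gut.

**Outcomes.** Score internal puncta in coded images of fixed animals. Treat the apical-to-basolateral ratio as provisional, because heat turns the ribbon-like lumen into a tube and this ratio has not been validated after fixation. Measure it in matched optical sections and confirm any difference in live animals. Assess lumen shape only in living worms.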